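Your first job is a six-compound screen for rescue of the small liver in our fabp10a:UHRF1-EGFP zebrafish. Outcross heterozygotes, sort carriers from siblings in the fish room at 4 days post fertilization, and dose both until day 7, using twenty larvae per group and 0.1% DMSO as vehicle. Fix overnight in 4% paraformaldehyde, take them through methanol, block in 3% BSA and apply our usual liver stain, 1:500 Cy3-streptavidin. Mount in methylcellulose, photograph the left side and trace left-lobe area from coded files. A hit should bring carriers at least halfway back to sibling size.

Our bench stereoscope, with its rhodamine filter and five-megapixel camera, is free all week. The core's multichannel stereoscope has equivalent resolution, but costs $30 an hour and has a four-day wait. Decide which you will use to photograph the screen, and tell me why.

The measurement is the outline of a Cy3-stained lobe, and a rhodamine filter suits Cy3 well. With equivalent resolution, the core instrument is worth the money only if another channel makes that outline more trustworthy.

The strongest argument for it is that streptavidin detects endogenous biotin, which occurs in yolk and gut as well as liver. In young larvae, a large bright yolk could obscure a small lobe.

Little yolk remains by day 7, but a clear border needs signal inside the liver as well as darkness around it. Which control establishes that signal? Bright siblings would show that the reagent and processing worked, yet they could not vouch for carriers, and carriers stained at a younger age could not vouch for day 7. The direct check is to see whether red fills the EGFP-positive liver in a few carriers of that age.

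No stated fact foretells the result. Limited experimental evidence in UHRF1-overexpressing fish indicates that the liver labels at day 5 and no longer does at day 7, although it is still there and still green. Siblings are unaffected, and the reason has not been established. Equivalent resolution is no help when the only available channel lacks the organ.

The screen should therefore go on the core stereoscope, reserved at the start of dosing, with carrier lobes traced from EGFP and sibling lobes from Cy3. Methanol can weaken EGFP, so a trial batch should establish whether anti-GFP staining is needed. Fixing that batch at day 5 also allows the two outlines to be compared in the same livers, although their agreement at day 7 remains an assumption.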